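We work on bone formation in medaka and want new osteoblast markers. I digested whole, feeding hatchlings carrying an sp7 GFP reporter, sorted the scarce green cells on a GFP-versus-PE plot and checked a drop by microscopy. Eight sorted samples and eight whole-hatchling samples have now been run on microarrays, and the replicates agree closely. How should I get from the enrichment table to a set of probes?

Establish which organ your leading genes belong to before ordering anything. Feeding hatchlings have a working pancreas, whose cells may autofluoresce or weakly express the reporter. Neither your gate nor microscopy excludes them, and consistent carryover gives excellent replicate agreement.

Suppose pancreas supplied 6% of sorted RNA and 0.3% of reference RNA. Its enzyme transcripts, far above array background, would approach twentyfold enrichment. Modest osteoblast transcripts, whose ratios background compresses, could rank well below them, as could stress genes.

This risk is known from zebrafish and may not affect your medaka, so check your own table:

1. Label the leaders by tissue, looking for a block containing trypsin, elastase and chymotrypsinogen.
2. Flag that block and anything that rises and falls with it across arrays.
3. Find sp7 and other bone-restricted genes. Let their ranks set your search depth, however low they sit.
4. Make probes for unflagged genes throughout that range and hybridize intact hatchlings, expecting many to be inconclusive. Only staining in place, rather than qPCR of the sort, identifies the source.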